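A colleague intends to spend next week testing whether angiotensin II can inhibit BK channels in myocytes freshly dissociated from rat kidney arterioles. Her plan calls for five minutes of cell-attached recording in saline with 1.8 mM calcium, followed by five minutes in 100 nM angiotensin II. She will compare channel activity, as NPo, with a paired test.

This plan will miss the inhibition. Under her conditions, calcium rises but BK activity does not detectably move. The same dose lowers activity by around 90% in cells whose calcium is already held up by ionomycin.

She should insert a period in 1 µM ionomycin after baseline and keep it present when angiotensin II arrives. Some cells should receive vehicle instead, to expose any rundown. The quantity to analyze is 1 − NPo(ionomycin with agonist)/NPo(ionomycin), described as inhibition at high calcium. With those revisions, I recommend that she proceed.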